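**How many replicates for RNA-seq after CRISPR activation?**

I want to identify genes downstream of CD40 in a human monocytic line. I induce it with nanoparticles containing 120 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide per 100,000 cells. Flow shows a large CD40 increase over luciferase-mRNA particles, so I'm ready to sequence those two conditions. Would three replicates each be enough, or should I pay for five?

Too much MS2-p65-HSF1 (MPH) can switch on a promoter with no targeting guide present. Your flow result therefore doesn't yet show that the guide works, and your sequencing could attribute MPH effects to CD40. Extra replicates won't separate them, because the luciferase arm lacks MPH.

Fix the mixture by flow first. Aim initially for 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide). With your 120 ng of guide, that means 96 ng dCas9-VP64 and just 0.75 ng MPH, a 160-fold cut. The evidence behind this ratio is narrow, so check it in your line:

1. Put each RNA in its own particles. Run MPH from roughly 100 to 0.1 ng, plus zero, leaving the others fixed.
2. Duplicate the series with a scrambled guide carrying MS2 loops.
3. Subtract scrambled from targeting percent CD40-positive. Pick the least MPH that gets near the best difference while scrambled cells look untreated.
4. Package everything together, adjust total dose and verify the scrambled control again.

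Then sequence targeting against scrambled at that composition. Budget replicates around the specific response, which may be much smaller than your current signal.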